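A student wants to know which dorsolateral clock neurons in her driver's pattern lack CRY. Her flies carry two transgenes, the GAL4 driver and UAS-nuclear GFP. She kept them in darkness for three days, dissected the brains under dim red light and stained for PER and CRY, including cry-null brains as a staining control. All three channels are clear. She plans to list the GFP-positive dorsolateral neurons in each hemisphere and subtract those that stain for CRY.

Subtract the CRY-stained cells as planned, and report the remainder as the driver's CRY-negative neurons.

Question 1. When would subtracting by CRY staining give the wrong list?

Answer. It can fail when it is used to predict which cells Cry-GAL80 will switch off. GAL80 has to bind GAL4, so a strongly driven cell can contain CRY and still keep expressing GFP. The list of cells actually repressed can then be shorter than the staining suggests.

Question 2. Does that concern apply to these brains?

Answer. It does not. Her flies carry only the driver and reporter, and nothing is being repressed. She reads GFP and CRY directly in each cell, so the subtraction is simply a classification.

Question 3. How should she do the count?

Answer. She should identify dorsolateral neurons by position and PER, set the CRY threshold from the null brains, and score each GFP-positive cell through the stack. For each hemisphere, CRY-negative driver cells equal all GFP-positive dorsolateral neurons minus those also positive for CRY. She should average hemispheres within each brain before summarising.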